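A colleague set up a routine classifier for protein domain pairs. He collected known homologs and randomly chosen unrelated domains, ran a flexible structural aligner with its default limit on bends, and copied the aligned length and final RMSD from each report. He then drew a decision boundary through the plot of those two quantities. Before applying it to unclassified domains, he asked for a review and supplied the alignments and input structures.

The alignments can stay, but the RMSD should be replaced. It was measured after each fragment had been repositioned. That seems a fair allowance for distortion between distant relatives, yet it also greatly improves the fit of unrelated domains, which contain many of the same local shapes. The classes become harder to separate, and the default bend limit does not prevent this. I recommend the following revision.

1. Extract the N matched pairs from each alignment. If the program finishes by adding residues under a rigid distance cutoff, take the earlier list where possible, since that stage alters both length and RMSD.

2. Read the matched Cα positions from the input structures. This is the essential change. Ignore the fragment transformations and any exported coordinates that have already been bent.

3. Subtract each set's centroid to obtain column vectors aᵢ and bᵢ.

4. Build H = Σ bᵢaᵢᵀ and compute its singular value decomposition, H = USVᵀ. The single rotation for the whole match is R = V diag(1, 1, det(VUᵀ)) Uᵀ.

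5. Compute RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N), retaining every pair, because large deviations help identify decoys. Values should generally exceed the bent values for the same residues.

6. Retrain the boundary using s = RMSD − mN, with low scores indicating homology. Select m and the threshold to remove the most negatives at the sensitivity required.

7. If p-values are wanted, check that scores for random unrelated pairs are approximately normal, standardize s by their mean and standard deviation, and use the lower tail.

How much he will gain is not well established. He can find out by comparing the old and new true negative rates at equal sensitivity on superfamilies excluded from training. He should also assess sequence-similar decoys separately, as random pairs flatter a classifier.

Homologs with large hinge motions need inspection and may need their domains scored individually. Whether these features can reject unrelated proteins that share a fold remains unproven.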